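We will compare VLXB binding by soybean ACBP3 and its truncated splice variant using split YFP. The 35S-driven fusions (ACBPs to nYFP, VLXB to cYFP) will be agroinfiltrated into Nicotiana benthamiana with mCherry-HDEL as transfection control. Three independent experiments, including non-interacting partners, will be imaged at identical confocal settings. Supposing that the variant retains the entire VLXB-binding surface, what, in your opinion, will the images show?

With the binding surface intact, both ACBP3 and its variant should reconstitute YFP with VLXB, while the non-interacting pairs should be faint or dark. Provided the variant keeps its membrane anchor, both signals should largely follow the ER network marked by mCherry-HDEL.

A truncated protein can be less stable, and mCherry-HDEL shows only that a cell was transformed, so a scarce fusion could pass for a failed interaction. To erase the signal, however, the variant would have to be severely depleted, and nothing here suggests that. The 35S promoter usually supplies ample protein, and reassembled YFP is essentially irreversible, so complexes accumulate even when one partner is moderately less abundant. Protein levels would need checking by immunoblot if the variant came out unexpectedly dark, but modest instability would only dim it.

I therefore expect clear fluorescence with both forms across the three experiments, well above the negative controls. Their brightness may differ somewhat without implying different affinities, and the images would indicate that the missing region is dispensable for association with VLXB.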